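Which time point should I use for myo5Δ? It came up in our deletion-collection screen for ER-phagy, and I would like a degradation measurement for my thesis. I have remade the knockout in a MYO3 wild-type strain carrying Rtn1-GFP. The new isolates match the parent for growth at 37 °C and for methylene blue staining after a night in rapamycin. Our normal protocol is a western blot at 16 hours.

Most people would try the 16-hour blot first, and you should too. Overnight treatment fails with severe actin-patch defects, such as losing both type I myosins. A library stock with a severe defect can look deceptively fit through suppressors, leaving you with a remake that dies. Your cells retain Myo3, however, and the new isolates already tolerate the treatment, so you need neither a degron nor an earlier readout. Treat with 200 ng/mL rapamycin for 16 hours, divide free GFP by free plus fused GFP, and normalize to wild type.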